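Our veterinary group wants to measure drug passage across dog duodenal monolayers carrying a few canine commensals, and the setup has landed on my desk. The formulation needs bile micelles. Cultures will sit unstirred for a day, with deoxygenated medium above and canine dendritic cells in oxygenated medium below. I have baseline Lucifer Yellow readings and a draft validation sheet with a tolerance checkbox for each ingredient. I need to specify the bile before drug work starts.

The checkboxes worry me. In this kind of culture, fasting levels of bile can kill hypoxic cells, and unchecked commensals can break the barrier, although a monolayer given both can stay healthy. Demanding a tick for each ingredient could rule out the very mixture we need. I cannot assume dog cells behave this way, since the evidence is slim and the cause unexplained, but my pilot can test it directly.

First, I will rewrite the sheet so that acceptance depends on the assembled culture. Bile-only and bacteria-only inserts will be there for explanation and will be allowed to fail.

Next comes the layout. Bile salts at 0, 2, 4 and 8 mM get phosphatidylcholine at 0, 0.5, 1 and 2 mM. Each level gets replicate sterile and inoculated inserts, using the planned bacterial density, dendritic cells and apical hypoxia. I will keep sterile 0 and 4 mM inserts in air to see how much injury depends on oxygen.

The next day I will collect basal cytokines, count each strain by viability qPCR and stain for dead cells, which actin images could miss. For Lucifer Yellow permeability, I will multiply basal volume by basal concentration and divide by the product of area, time and apical concentration.

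Then I will compare inserts given both components with hypoxic inserts given neither, letting replicate scatter define acceptable survival and leakage. Among passing doses I want the closest to fasting, provisionally 4 mM until I check canine values. Any lower dose needs its own test, because bacteria may overgrow. Losing a bile-sensitive strain is acceptable unless the project depends on it. Damaged inserts get an inoculation check before I blame the dose.

If the formulators want much more bile, protection may run out. I would try building thicker mucus with an air–liquid interface and vasoactive intestinal peptide, then repeat the titration. Another dog, another community (especially a strongly deconjugating one), flow or longer runs would also mean retesting.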